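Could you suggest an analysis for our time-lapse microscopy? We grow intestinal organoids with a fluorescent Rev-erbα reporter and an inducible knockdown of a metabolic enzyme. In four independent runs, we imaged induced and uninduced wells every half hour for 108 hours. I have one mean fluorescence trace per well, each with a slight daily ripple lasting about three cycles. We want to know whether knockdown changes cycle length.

Build the analysis around whether different definitions of cycle length agree. With so few slight ripples, a change in shape can advance one landmark while delaying another, producing significant effects with opposite signs. That risk comes from the waveform, so a microscope offers no escape from it.

1. Discard spikes and the first 12 hours, subtract a centered 24-hour moving average, smooth over three hours, and keep hours 24 to 96.
2. Check that the uninduced wells are rhythmic enough to supply a reference period.
3. Obtain τ for each well from y = A·exp(−kt)·cos(2πt/τ + φ). In four further columns, enter the mean spacing of peaks, troughs, rising mean-crossings, and falling mean-crossings.
4. Test knockdown in each column separately, permuting well labels 10,000 times within runs and correcting by Bonferroni.
5. Present every difference. Claim a direction when the columns agree, treat an isolated effect as tentative, and declare the question unresolved if significant columns contradict each other.

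No column is a proven tiebreaker. Follow up with longer imaging or a different reporter.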